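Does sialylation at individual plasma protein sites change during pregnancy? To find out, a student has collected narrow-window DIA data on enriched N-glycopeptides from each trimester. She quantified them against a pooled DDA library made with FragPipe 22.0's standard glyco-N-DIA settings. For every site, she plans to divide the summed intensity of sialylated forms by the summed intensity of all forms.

Audit the library and search the DIA spectra directly before calculating any fractions.

**Why might the fractions mislead?**

Glycans without UniMod identifiers are identified but omitted at export, potentially removing close to half the identifications. Both sums can therefore lack terms. Acquiring more DDA data or searching more compositions leaves that rule in force.

**How can she see what each site lacks?**

She should calculate retention as unique peptide-glycan pairs exported divided by pairs identified, for each site and composition, and check absent compositions against the builder's UniMod table. Next, she should run the DIA files through Byonic with two MS1-derived precursors per scan, 10 ppm precursor and 20 ppm fragment tolerances, and a 1% false discovery rate. DIA-Umpire is much shallower, while MSFragger's DDA mode finds hardly anything in DIA files.

**When can she compare trimesters?**

She can proceed once the missing forms have intensities, or once she labels her fractions as covering a subset. Extending the table and quantifying direct hits from MS1 are both unproven, so she must check the resulting quantities herself.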